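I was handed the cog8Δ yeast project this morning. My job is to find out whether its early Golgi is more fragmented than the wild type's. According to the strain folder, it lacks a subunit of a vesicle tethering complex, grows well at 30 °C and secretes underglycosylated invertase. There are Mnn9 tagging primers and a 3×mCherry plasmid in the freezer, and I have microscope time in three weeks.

That invertase result argues against using those primers. Mnn9 belongs to the pathway already struggling, so tagging it might be intolerable however well the cells grow. It also needs recycling to stay in the Golgi, so I could mistake lost enzyme for lost cisternae, whatever the tag size. Anp1 shares both risks. I'll look for an early Golgi protein outside the affected pathway, ideally one already tagged in cog8Δ. These risks are my extrapolation, so I'll transform both strains alongside a SEC7 control and compare total and punctate fluorescence before scoring fragmentation.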